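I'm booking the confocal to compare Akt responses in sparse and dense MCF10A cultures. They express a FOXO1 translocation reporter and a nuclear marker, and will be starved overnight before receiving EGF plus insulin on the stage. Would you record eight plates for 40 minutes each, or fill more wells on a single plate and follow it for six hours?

The short recordings would draw all their evidence from an indirect indicator in the moments after a broad stimulus. When many pathways fire at once, an indicator may answer to several, and repeating the measurement only makes the mixture more precise.

Your indicator is the reporter's exit from the nucleus, and some of its early exit survives Akt inhibition, probably because other kinases drive it. Forty-minute movies would tend to overstate Akt activity, and any effect of density on that other component would be misread as an effect on Akt.

Book the six hours. With these cells and growth factors, the reporter needs roughly an hour to become Akt-specific. At each density, use the extra wells for unstimulated cells and for stimulation after vehicle, MK2206 or ipatasertib. A short-lived rise is expected even with Akt fully blocked. Start scoring once both inhibitor traces have come down and stay near the unstimulated level, with 90 minutes a reasonable starting estimate. Compare densities using each cell's median cytoplasmic-to-nuclear ratio from then onward, less its median over the half hour before stimulation.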